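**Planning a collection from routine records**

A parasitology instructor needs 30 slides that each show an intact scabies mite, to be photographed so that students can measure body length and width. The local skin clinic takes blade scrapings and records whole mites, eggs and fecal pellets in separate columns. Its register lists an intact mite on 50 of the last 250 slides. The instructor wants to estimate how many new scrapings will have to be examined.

Use the recorded frequency of intact mites directly, and divide the number of slides required by that frequency. The yield is 50/250, or 0.20, so the instructor should expect to examine about 30/0.20 = 150 scrapings.

Registers of this kind need more care when the question is how many slides confirm scabies. A mite sliced during sampling or a shell broken at hatching is still evidence of infestation. If readers have no category for such remains, they may overlook them and understate diagnostic positivity.

Here, however, a slide is useful only if it holds a complete animal. Nobody can measure body length from a detached leg or an empty shell, so a slide containing only those is rightly left out. The register already counts exactly what the instructor needs, and adding fragments would overstate the supply.

The ordinary cautions about forecasting apply. The estimate assumes similar patients and the same scraping technique, and chance will move the actual requirement up or down. The instructor should allow some spare time and continue until 30 suitable slides have been photographed.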